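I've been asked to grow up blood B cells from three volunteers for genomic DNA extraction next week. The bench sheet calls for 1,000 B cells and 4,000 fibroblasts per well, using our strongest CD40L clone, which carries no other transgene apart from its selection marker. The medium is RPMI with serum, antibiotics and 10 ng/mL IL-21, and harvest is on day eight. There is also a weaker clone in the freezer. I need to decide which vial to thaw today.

I should thaw the strong clone and follow the sheet. High CD40L becomes a concern when IL-4 accompanies IL-21, because IL-4 can reduce survival and yield, and strong feeders aggravate that. If I needed IL-4 for IgE, I would pick plenty of the weaker cells.

Here the only added cytokine is IL-21, and the feeders aren't engineered to secrete IL-4. I therefore have no reason to expect a viability penalty from the strong clone. I'll seed as written, count live B cells on day eight and extract the DNA.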